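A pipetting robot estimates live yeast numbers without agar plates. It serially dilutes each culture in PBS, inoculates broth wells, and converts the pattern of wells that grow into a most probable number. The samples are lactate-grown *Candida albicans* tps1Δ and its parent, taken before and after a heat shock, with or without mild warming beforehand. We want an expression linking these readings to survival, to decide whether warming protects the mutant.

Validate the diluent first: hold every strain and treatment in PBS, medium and 1 M sorbitol for the robot's longest run, then compare recovery against medium. A well grows only if a cell survives dilution, so each reading estimates live cells × d, the fraction surviving that step. Dividing gives:

Measured survival = true survival × d(heated)/d(unheated).

PBS can kill tps1Δ, apparently osmotically, and heating or prewarming could shift this ratio, creating or hiding protection. Whether they do needs your own check. Fill the reservoir with sorbitol for all samples if it recovers them well.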